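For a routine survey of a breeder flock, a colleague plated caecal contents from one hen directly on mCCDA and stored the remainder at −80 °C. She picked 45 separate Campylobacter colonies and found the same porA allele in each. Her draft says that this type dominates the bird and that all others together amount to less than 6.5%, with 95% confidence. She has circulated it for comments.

Applying 1 − 0.05^(1/n) to matching picks is customary, but it assumes that pickable colonies fairly represent the bird. They may not, even on direct plates. Abundant types can grow without being picked, and the type dominating the picks can be a minority in the caecum. Her limit therefore holds for neither the gut nor the culturable population, and another 45 picks would not rescue it.

She should extract DNA from the stored contents with bead beating, and from a sweep of all growth on the plate, confluent patches included. Both extracts need dilution, triplicate high-fidelity PCR of the porA short variable region and deep sequencing alongside blanks. After filtering exact variants and equalising depth, she should rank types by direct reads and use the sweep to see which grew.

Support for this bias rests on few flocks, and PCR can skew proportions too. She can test her own picks by calculating (1 − p)^45 for any missed type of frequency p, where a tiny value indicates systematic disagreement.

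Meanwhile, the draft should read: "One type was detected among 45 colonies; others, even abundant ones, cannot be excluded."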